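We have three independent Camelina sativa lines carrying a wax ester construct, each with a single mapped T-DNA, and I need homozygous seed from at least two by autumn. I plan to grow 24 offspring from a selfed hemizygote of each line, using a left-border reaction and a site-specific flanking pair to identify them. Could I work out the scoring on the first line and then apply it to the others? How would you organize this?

Judge each site separately. Some Camelina sites genotype normally, but at one the homozygotes are known to give a convincing "wild-type" band. With both target copies interrupted, the primers amplify a related sequence of the same length, most likely from another subgenome.

Get at least 12 carriers per line. Wherever about a third have no flanking band, trust the gel and bulk those plants.

Where that class is scarce or missing, send both products from every two-band plant for sequencing, along with a wild-type flanking product. Each plant needs its own reads, since hemizygous siblings give the correct sequence with the same primers. Compare the flanking read with the genomic stretch of the junction read where the subgenomes differ. Consistent mismatches, with a matching wild type, identify a probable homozygote.

Then move the primers farther apart and give them more 3' mismatches to the homeologs. Keep carriers that lose the band while the wild type and on-target siblings retain it. If all of a line's carriers read on target, suspect its insertion and concentrate on the other two.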